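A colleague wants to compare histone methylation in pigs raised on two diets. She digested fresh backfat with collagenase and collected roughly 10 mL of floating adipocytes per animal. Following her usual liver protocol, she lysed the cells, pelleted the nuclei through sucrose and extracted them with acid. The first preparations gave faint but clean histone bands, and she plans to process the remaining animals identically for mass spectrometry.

A mature white adipocyte is almost entirely fat, so purifying its nuclei probably removes little unwanted protein while risking much of the histone. She should Dounce drained cells directly in 0.33 M sulfuric acid, trying an equal volume. After 10 minutes at 250 × g, she should skim the oil and rotate everything beneath it, pellet included, for two hours at 4°C. A cold hour at 100,000 × g leaves a supernatant ready for 25% trichloroacetic acid precipitation. Support comes from human cells, so she should first compare H3 recovery by both routes on one divided pig sample.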